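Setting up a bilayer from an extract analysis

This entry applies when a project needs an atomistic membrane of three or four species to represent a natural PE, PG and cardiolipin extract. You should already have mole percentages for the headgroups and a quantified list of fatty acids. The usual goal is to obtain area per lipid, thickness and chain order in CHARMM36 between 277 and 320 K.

1. Classify all chains as saturated, unsaturated or cyclopropanated. Trace components count toward the targets.
2. Reproduce those shares alongside the headgroups. A share equals Σxᵢnᵢ/ΣxᵢNᵢ, with mole fraction xᵢ, class chains nᵢ and total chains Nᵢ. Permit lipids lacking saturated tails, because universal sn-1 palmitoyl locks saturation at 50% and promotes cold gelling.
3. Pick oleoyl (Δ9) over native 18:1 Δ11, and use cy17:0 cis-9,10 for rings. Dominant native chains alone align too readily, and mid-chain kinks counteract this.
4. Enter 72% POPE, 23% di-cy17:0 PG and 5% cardiolipin (one cy17:0, one oleoyl, two 16:0), then refine. This default is 39% saturated, and your extract may differ.
5. Benchmark against the complete composition, since findings elsewhere are inconsistent. Cover several temperatures, replicating the lowest on the microsecond scale. Overlay area, thickness and trans fraction, looking for offsets, unequal slopes or cold-end curvature, which indicates ordering.
6. Revalidate whenever the extract or force field changes. Retain all species for permeability, compressibility and lipid sorting, because only structure is compensated.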